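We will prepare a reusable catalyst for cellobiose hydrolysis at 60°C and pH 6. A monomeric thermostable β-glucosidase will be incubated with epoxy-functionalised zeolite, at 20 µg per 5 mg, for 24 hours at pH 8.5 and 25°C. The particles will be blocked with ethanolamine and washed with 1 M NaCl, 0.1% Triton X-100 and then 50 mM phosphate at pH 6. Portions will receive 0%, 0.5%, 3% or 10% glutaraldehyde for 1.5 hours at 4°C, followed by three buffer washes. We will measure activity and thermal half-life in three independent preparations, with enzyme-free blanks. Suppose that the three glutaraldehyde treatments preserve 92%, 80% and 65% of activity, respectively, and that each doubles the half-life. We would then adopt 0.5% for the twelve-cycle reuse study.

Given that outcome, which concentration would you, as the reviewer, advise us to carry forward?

The three treatments give the same gain in stability at different costs in activity. If decay is roughly first order, lifetime output scales with starting activity multiplied by half-life, which puts the 0.5%, 3% and 10% preparations at about 1.8, 1.6 and 1.3 times the untreated catalyst. A higher concentration would therefore need some benefit during reuse that the half-life measurement misses.

Better retention of enzyme is the obvious candidate, since glutaraldehyde can tether loosely held protein as well as stiffen it. Here, though, the enzyme has had a day at alkaline pH to react with the epoxides, and the salt and detergent washes should have removed most of what was merely adsorbed. Little should remain for extra crosslinker to rescue. Nor are there subunits to hold together, because the enzyme is monomeric. Particle loss and abrasion may matter over twelve cycles, but at only 4 mg of protein per gram of support, heavier crosslinking is unlikely to affect either.

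I also considered whether the chemistry could flatter the measurements. Residual glutaraldehyde can respond in reducing sugar assays, and zeolites can adsorb sugars or contribute some catalysis of their own. The washes and enzyme-free blanks address those background signals, and appreciable hydrolysis by the support is unlikely at pH 6 and 60°C. Ethanolamine blocking leaves amino groups that may react with glutaraldehyde, so the stabilisation could involve the surface as well as links within the protein. That would alter the explanation without altering the choice. Any surviving aldehydes could continue to react with the enzyme on warming, but the half-life already captures that effect, and it should be smallest at the lowest dose.

The identical doubling suggests that the useful modification is complete by 0.5%, with further reaction mostly costing activity. On the stated outcome, I would confidently advise carrying 0.5% forward into the twelve-cycle study, as you propose.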